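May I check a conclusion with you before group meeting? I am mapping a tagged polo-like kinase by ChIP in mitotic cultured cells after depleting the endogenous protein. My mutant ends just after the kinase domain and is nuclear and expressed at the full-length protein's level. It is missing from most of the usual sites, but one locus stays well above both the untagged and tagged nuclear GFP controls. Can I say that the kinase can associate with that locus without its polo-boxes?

Yes, you can. Residual signal is suspect when only the two phosphate-contacting residues have been changed, because such a protein still has its peptide-binding cleft and may go on docking in cells, as Cdc5 does at cohesin. Your construct ends before the polo-box domain, so it has neither pincer nor cleft, and further point mutants are unnecessary. Calculate (truncation − untagged)/(full length − untagged) from ChIP/input at that locus, confirm it in independent cultures, and present it as association that does not require the polo-boxes.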